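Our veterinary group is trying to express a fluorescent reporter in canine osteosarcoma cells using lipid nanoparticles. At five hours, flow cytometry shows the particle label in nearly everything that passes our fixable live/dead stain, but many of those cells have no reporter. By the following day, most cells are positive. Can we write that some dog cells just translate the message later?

Not yet, because the early negatives may have died. Lipid nanoparticles can leave cells injured, full of label and nearly silent, and fixable dyes may miss many. This is untested in your line, so check directly. Back-gate the five-hour negatives to see whether they form a separate cluster at lower forward scatter. Repeat that harvest unfixed with propidium iodide and Annexin V, and call a cluster that stains damaged. Reserve the delay explanation for unstained cells with normal scatter, and take absolute counts on both days, since cell loss also raises the positive percentage.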